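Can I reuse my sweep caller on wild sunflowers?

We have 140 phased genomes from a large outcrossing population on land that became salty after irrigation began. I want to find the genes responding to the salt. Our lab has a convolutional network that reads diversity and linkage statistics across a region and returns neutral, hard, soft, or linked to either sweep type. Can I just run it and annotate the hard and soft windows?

Best answer: An allele partway through a hard sweep leaves one common haplotype among many varied ones, much as recombination does beside a completed sweep. A caller that has seen only fixed sweeps therefore tends to answer "linked" at the selected gene itself, and seldom "soft". With selection this recent, your filter could discard the best candidates.

The remedy is to teach it nine categories, adding partial hard, partial soft and their two linked counterparts. That usually rescues most partial hard sweeps while the old categories perform about as before.

Generate roughly 2,000 examples apiece using your sunflowers' demography, missing sites and mispolarization rate. Draw partial endpoints uniformly from 0.20 to 0.99, and soft starting frequencies up to 0.20. Of 11 subwindows, sweeps occupy the sixth, and linked examples have selection in a random other one. Add iHS and SAFE summaries to diversity, spectrum and linkage features, normalize each across subwindows, and train with similar statistics adjacent.

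Not every lab sees this behavior. Test old and new callers on fresh simulations, tabulating each sweep type and position separately.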